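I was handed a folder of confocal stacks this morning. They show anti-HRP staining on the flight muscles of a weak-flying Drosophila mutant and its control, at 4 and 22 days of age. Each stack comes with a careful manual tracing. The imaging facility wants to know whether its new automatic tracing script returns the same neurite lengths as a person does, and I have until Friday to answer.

Old flies, bad flight and HRP lengths make me pause. That combination causes trouble when length stands in for synaptic health, because the stain shows membrane even after the synapses have deteriorated. Such arbors often keep their size or enlarge. If anyone wanted a verdict on these junctions, I would need the share of boutons still carrying Synapsin and dPak.

But the facility is comparing two measurements of the same image. A branch with no synapses left is just as long for the script as for the person, and nothing is being inferred about its condition. The HRP channel is all I need, so I will do a normal agreement analysis.

First, I will check that both tracings use the same voxel calibration, crop and slices. More volume means more neurite, so a mismatch would masquerade as software error.

Second, I will set aside a few animals for tuning the script, freeze the settings, and run it on the rest. Testing on the images I tuned it with would flatter it.

Third, I will take one stack per remaining fly and calculate d = automatic length − manual length. The mean of d is the bias. If the differences are roughly normal, the 95% limits of agreement are that mean ± 1.96 standard deviations. I should ask the facility what error it can tolerate before I look at these.

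Fourth, I will plot d against the average of the two lengths, colored by age and genotype. That will reveal whether the errors grow with arbor size or collect in one group.

Finally, I will overlay the worst disagreements on the images to look for missed thin branches or traced background.

If the limits fall within the agreed tolerance and no group is treated differently, I can approve the script for measuring length in images like these. No new staining is called for.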